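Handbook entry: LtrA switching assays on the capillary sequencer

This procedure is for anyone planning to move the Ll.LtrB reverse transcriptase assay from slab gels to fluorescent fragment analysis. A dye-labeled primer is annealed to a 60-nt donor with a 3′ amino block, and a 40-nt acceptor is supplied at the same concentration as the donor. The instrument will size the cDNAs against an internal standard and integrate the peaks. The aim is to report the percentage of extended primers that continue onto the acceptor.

A capillary sorts cDNAs by size, as a gel does, so a peak near 100 nt does not prove that the acceptor was copied. LtrA also switches onto the ends and interiors of other donors despite the block, yielding products of around 90–110 nt. No dependable value exists for their share. Step 1 matters most, because it determines how the peak may be read.

1. Prepare matched reactions with and without acceptor, keeping enzyme, primer, donor and buffer identical. Anything formed in the second cannot be an acceptor product. For a duplex acceptor, leave the complementary strand in this control, since the enzyme can copy it when it has a 5′ overhang.
2. Desalt both samples and analyze them in the same run with the same injection settings. Keep peaks on scale so that their areas are meaningful.
3. Integrate the same window around the expected product in both traces. Divide by the total area of extended products in each trace, which allows for unequal injection, and multiply by 100.
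4. Compare the two percentages. This shows whether background is large enough to affect your conclusion.
5. If it is, and you need to know what the peak contains, run the rest of the complete reaction on a denaturing gel. Excise that size range, then amplify, clone and sequence it, because the trace holds no sequence information.
6. Align each read with the primer, acceptor, any complementary strand and the full length of the donor. Internal jumps are missed if you search only donor ends. Every segment should be assignable to a source.
7. For a numerical estimate, try multiplying the peak percentage by the fraction of reads with a donor-to-acceptor junction. Mark it as provisional, since PCR and cloning may distort that fraction in either direction.
8. Report according to the control. When its signal is negligible, use the ordinary peak percentage. When it is appreciable, give the sequencing result or label the percentage an upper bound.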